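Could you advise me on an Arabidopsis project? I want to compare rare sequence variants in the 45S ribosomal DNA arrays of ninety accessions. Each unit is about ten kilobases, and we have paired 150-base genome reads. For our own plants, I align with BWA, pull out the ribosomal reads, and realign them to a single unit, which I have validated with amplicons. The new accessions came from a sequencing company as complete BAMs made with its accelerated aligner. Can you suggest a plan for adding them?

When a repeat has close relatives elsewhere in the genome, the initial alignment decides which reads count as belonging to it. The company's pipeline may divide reads between the arrays and stray ribosomal fragments differently from yours. Your single-unit realignment would then miss the reads placed elsewhere and report wrongly included ones as variants.

So start over from all the reads. Request FASTQs, or group each whole BAM by read name and convert it to pairs. Map against the whole genome with exactly the BWA version, options, and reference you validated. Converting only the ribosomal region would preserve the company's selection.

Next, extract within strict boundaries, keep multimappers, realign to one unit, and call. Align the reference copies and flag differing positions as possible artifacts. Your calls will not reveal which copy carries a variant.

The evidence for this pipeline sensitivity is limited and comes from human LPA, so I cannot predict its size in plants. Process several accessions both ways, check them against amplicons, and skip remapping the rest only if both routes match.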